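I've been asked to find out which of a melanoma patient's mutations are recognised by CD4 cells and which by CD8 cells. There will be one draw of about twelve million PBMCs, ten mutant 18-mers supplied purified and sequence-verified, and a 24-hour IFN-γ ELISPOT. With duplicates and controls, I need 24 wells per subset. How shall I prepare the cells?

False hits from crude peptide are the usual worry, but these are purified and verified. My difficulty is that two assays compete for one unrepeatable sample. If I make each preparation by removing and binning the other population, half of each never reaches a well. At 500,000 starting PBMCs per well, I would get twelve wells per subset and leave six mutations untested.

I can keep the captured cells, provided that they are the CD8s. Beads and all, they give approximately the counts of CD4-depleted PBMCs without extra presenting cells. Captured CD4 cells seem to drop to a third, as do CD4 cells given the CD8 peptide dose, though both estimates are shaky.

So I'll do one anti-CD8 Dynabead separation, resuspend each fraction in 2.4 ml, and plate 100 µl per well. Bound cells get 3.3 µg/ml of peptide and unbound cells 0.33 µg/ml. Since equivalence is uncertain for faint responses, I'll first check bound CD8 cells against CD4-depleted PBMCs in a donor with a known weak response.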